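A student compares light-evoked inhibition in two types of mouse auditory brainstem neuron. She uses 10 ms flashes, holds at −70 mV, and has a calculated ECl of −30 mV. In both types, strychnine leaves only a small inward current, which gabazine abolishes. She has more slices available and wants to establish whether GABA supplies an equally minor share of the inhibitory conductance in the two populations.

**1. Do the small residual currents answer her question?**

No. Current is conductance times (V − E), and she has not measured E. Despite whole-cell dialysis, GABA-A and glycine reversals can sit 10–15 mV apart and as far as about 30 mV negative to calculated ECl. Suppose they were −66 and −54 mV. Equal conductances would then give currents in a 1:4 ratio. This distortion can vary with cell type and conceal a real difference.

**2. What should she do?**

She should obtain each component's current-voltage relation in every neuron.

- With caesium and QX-314 in the pipette, deliver 800 ms steps spanning −105 to +15 mV, spaced by 10 mV and randomly ordered. Flash at 600 ms, collecting four repeats with 10 seconds between trials.
- Run the series again in strychnine, then in both blockers to establish that nothing remains.
- Fit a cubic to the surrounding baseline, omitting about 100 ms containing the response, and subtract it.
- Measure mean current 4–20 ms after light onset.
- From each command, subtract the junction potential and the product of total current and uncompensated series resistance.
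- Fit splines to allow for rectification. GABA is the curve in strychnine, and glycine is control minus that curve at equal corrected voltages.
- Read reversals from the zero crossings and conductances from the slopes at −60 mV. Compare g_GABA/(g_GABA + g_gly) between types, specifying flash length and window.

**3. How can she check the answer, and what remains uncertain?**

Current ratios far from both reversals, around +10 to +40 mV, should approximate the conductance ratio, with driving force inflating them by up to about a quarter. Reversal gaps are not found consistently and their cause is unsettled, so she should see whether her own curves show one. If not, current ratios suffice. Even slopes can underestimate synapses far from the soma.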